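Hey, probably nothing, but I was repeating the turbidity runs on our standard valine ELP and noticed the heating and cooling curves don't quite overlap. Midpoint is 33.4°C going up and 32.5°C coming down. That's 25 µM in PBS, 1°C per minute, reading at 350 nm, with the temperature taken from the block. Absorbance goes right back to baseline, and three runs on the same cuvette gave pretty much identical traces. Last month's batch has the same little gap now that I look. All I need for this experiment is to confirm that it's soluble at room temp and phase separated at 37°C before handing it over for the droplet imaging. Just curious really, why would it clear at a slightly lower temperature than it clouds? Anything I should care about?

Nothing is wrong, and you can hand it over. A gap of 0.9°C at that ramp rate is ordinary, and the full return to baseline, repeatable traces and agreement between batches all point to a clean, reversible transition.

Most of the gap is probably thermal lag. You're recording the block temperature, and the liquid in the cuvette trails behind it, so the sample is slightly cooler than the reading on the way up and slightly warmer on the way down. At 1°C per minute, a lag of just 27 seconds in each direction would account for the whole difference. There may also be a small kinetic contribution, since droplets take time to form and, once they've grown and merged, time to redissolve.

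Either way, your transition is at about 33°C, so room temperature is comfortably below it and 37°C is about four degrees above. You don't need another run for this experiment. If you ever want a more exact value, put a thermocouple in the cuvette or slow the ramp to 0.2°C per minute, and the gap should shrink. I'd only look into it further if a sample stayed cloudy after cooling or the midpoint drifted over successive runs.

The useful thing to pass on is that 33°C applies to 25 µM in PBS. Diluting the protein or lowering the salt raises the transition temperature, which could use up that margin. The sample on a microscope can also sit a few degrees below the stage setting, especially with an unheated oil objective drawing heat from the coverslip. Ask them to keep the same concentration and buffer, use an objective heater or warmed enclosure if they have one, and allow five to ten minutes to equilibrate. If they see no droplets, the actual sample temperature is the first thing to check.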